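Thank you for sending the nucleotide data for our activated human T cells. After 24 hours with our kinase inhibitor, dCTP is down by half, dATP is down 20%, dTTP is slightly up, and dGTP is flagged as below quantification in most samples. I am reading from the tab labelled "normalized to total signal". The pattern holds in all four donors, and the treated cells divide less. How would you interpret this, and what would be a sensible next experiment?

The inhibitor appears to shift the balance away from dCTP, but that tab cannot tell you whether the amount per cell has halved. Each value is a share of the total signal, so dTTP could appear to rise simply by falling less than everything else. Likewise, if the total includes the much more abundant NTPs, a rise in those could make dCTP and dATP look depleted. NTPs rise with some treatments that slow replication, but this varies, so check yours. I would first recalculate both dNTPs and NTPs from the internal standard corrected values per million intact cells, allowing for cell size, since less activated T cells are smaller. Leave dGTP uninterpreted, as it is normally scarce and hard to measure.

My best bet is that much of the change reflects fewer cells in S phase. A selective dCTP loss could also mean reduced deoxycytidine salvage or ribonucleotide reductase activity, particularly if your compound inhibits ATR signalling. Agreement across donors doesn't separate cause from consequence.

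Next, treat already cycling cells for 1, 4 and 24 hours, with matched vehicle and 1 µM palbociclib as an arrest comparison. Measure nucleotides, EdU, DNA content and viability, using three to five times more cells per extract to help recover dGTP.

A dCTP drop per cell before EdU falls would suggest a supply problem, which you could pursue with labelled glucose and deoxycytidine to distinguish synthesis from salvage. A late drop that palbociclib reproduces would point to slower proliferation.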